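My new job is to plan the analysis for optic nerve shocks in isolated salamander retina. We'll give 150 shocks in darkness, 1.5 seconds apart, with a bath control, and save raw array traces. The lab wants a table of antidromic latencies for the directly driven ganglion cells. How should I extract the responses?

A whole nerve firing together makes me cautious, because such a stimulus may change cells' excitability and so mimic input from a circuit. Here the raised firing over tens of milliseconds survives a gap-junction blocker that removes the subsequent suppression, and may be partly intrinsic. If I were explaining those phases, I'd have to test each, whatever the bath control showed and whether or not antidromic spikes were present.

But that mistake requires a claim about where the extra firing comes from, and my table makes none. The extra firing will probably occur. Whatever causes it, it can't move a spike that has already arrived, and it fades long before the next shock.

I'll use the ordinary method: overlay the raw traces, identify the tightly time-locked spike at around 5 ms, and tabulate its delay from shock onset for each cell.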